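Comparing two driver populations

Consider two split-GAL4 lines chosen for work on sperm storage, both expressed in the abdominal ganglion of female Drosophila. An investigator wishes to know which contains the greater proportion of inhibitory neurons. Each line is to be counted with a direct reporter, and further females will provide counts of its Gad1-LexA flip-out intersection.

Ranking the lines by their Gad1-to-parent ratios assumes that each intersection lies within its parent. Yet an abdominal line can have a believable Gad1 count while its Cha, Gad1 and VGlut intersections together come to almost two parents' worth of cells. Intersection counts should therefore stand as separate measurements.

Instead, stain about six ganglia of each parent genotype for reporter, GABA and nuclei. Image them identically and score them blind. In every animal, divide GABA-positive reporter cells by total reporter cells, and compare the two lines on those fractions.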